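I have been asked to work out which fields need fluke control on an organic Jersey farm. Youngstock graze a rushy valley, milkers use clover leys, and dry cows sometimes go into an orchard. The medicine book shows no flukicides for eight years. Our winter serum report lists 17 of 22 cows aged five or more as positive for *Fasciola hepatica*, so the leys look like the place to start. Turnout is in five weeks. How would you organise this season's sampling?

Cattle lose most liver flukes within two years, but a few survivors can apparently keep many untreated cows seropositive much longer. Your seventeen positives could therefore date from the valley.

First, reconstruct each cohort's grazing, including orchard visits. Before turnout, bleed second-season youngstock, first-lactation cows and the oldest cows. Request S/P%, calculated as 100 × corrected sample optical density ÷ corrected positive-control optical density, and plot it against age. Add coproantigen tests and egg counts for the cows, remembering that these detect flukes without dating them.

Low to moderate values declining with age, with few eggs, point towards old infection. Uniformly high values in old cows, with strong antigen and several shedders, point towards reinfection. This guidance comes from few herds and has no validated threshold.

Check it by following seronegative cows on the leys, keeping them out of the orchard. Repeat serology at housing and faecal tests in late winter. Seroconversion without other exposure justifies extending control to milkers. If only youngstock acquire infection, concentrate on them, watch bulk milk antibodies, and recheck after unusually wet years.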